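Cas9 recognises the DNA motif NGG well and NAG weakly. Weak recognition can still give a useful nick in prime editing, so searching only for NGG can overlook a guide that would cause fewer unwanted mutations.

Similarly, demanding high scores in microarray searches for DNA gains and losses removes real variants that cover few probes, while long artefacts still pass. Both filters mistake a modest signal for a worthless one.

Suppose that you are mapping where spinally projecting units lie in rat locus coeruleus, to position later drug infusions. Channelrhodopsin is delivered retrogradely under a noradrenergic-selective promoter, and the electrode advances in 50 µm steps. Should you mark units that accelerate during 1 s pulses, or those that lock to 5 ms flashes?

Locking is another test of strength, so its errors fall on weak positives. Cells with small photocurrents, like NAG sites or short variants, would go uncounted, thinning the map by perhaps a third to a half. Mark long-pulse responders as tagged, since activating these cells appears to inhibit unlabelled neighbours. Experience elsewhere is mixed, so include the checks.

1. Deliver ten to twenty 1 s blue pulses, about 20 mW, 15–20 s apart.
2. Require a consistent rise over the preceding second (p < 0.01) and matching waveforms, regardless of locking.
3. Check that opsin is confined to dopamine β-hydroxylase-positive cells and that opsin-free animals do not respond.
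4. Collision-test slow units that define the map's edges.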